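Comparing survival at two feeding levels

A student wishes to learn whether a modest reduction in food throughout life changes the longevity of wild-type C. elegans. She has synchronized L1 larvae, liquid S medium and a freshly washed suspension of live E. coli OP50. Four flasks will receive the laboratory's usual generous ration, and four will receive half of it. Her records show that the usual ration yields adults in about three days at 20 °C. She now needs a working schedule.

Reducing food from the first larval stage calls for special care when the bacteria have been killed by heat. Such food can lie so close to the minimum for growth that halving it causes dauer arrest. This student's bacteria are alive, however, and a generous live ration has a margin far wider than twofold. She can start both groups directly from L1 and follow the ordinary procedure.

1. Measure the density of the bacterial suspension and prepare both rations in equal volumes of S medium. Using one stock keeps food quality the same across groups.
2. Add equal numbers of larvae to each flask, assigning the flasks to treatments at random. Shake them at 20 °C to keep them aerated.
3. Check food density regularly and restore it to the assigned level, since consumption would otherwise change the treatments over time.
4. Inspect the worms at about three days and record when each group reaches adulthood, allowing for a small difference in timing. Use the same definition of day zero throughout.
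5. Keep offspring out of the counts by the laboratory's usual method, applied identically to all flasks.
6. Score survival every two days, with the labels coded where possible. Count an animal as dead when it fails to respond to gentle stimulation, and censor accidental losses under rules set beforehand.
7. Plot Kaplan-Meier curves and compare the groups, taking into account that worms in one flask share an environment. Repeat the experiment with independently prepared cultures.

The resulting comparison answers the question she asked, which concerns reduced feeding over the whole of life. Her report should state the bacterial strain, that it was supplied alive, both concentrations, the worm density and the age at which feeding began, so that others can reproduce the conditions.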